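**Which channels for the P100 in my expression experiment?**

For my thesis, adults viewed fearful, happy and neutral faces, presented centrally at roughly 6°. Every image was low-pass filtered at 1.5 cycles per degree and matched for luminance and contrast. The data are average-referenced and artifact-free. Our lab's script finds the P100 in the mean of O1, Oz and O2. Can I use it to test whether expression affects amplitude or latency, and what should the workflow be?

**Best answer**

Yes, your script suits this design.

The time to worry is when a design includes small, central high-pass faces. These can give a negative deflection at O1, Oz and O2 just when the P100 is due, probably because fine detail evokes an overlapping negativity. An average of all conditions can mask it. The remedy is to score everything at PO7 and PO8 and inspect polarity condition by condition. Since reports conflict on whether the high-pass P100 is early or late, and big or small, you would also need a window that accommodates any order. The reversal itself may not appear in every setup, so it has to be checked in the data.

However, every one of your images was low-pass filtered. The fine detail is gone from all three expressions, leaving no reason to abandon the standard channels.

1. Plot the grand average for each expression at O1, Oz and O2, with scalp maps near 100 ms. This routine check should show a positive peak in each.
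2. Choose a single search window, starting from 60 to 140 ms. Lengthen it if any peak lies near the end, since a script cannot find a peak outside its range.
3. Average the three channels. For each participant and expression, save the amplitude and latency of the highest local maximum in the window.
4. Review the picks and flag missing peaks. Each pick should come before the N170, the negative peak at P7 and P8 between 130 and 200 ms. If picks pile up at a boundary, widen the window for all expressions and rerun.
5. Run one repeated-measures ANOVA on amplitude and another on latency, with expression as the factor. To test hemisphere too, score O1 and O2 separately.

You can then report the outcome as an ordinary occipital P100 comparison.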